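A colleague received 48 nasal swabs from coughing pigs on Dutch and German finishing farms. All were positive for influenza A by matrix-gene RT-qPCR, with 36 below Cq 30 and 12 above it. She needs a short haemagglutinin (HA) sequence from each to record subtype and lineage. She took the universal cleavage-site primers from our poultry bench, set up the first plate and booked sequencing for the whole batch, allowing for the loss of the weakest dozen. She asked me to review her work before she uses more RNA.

I would change the primers before running another plate. Universal HA primers validated mainly on bird viruses can miss most European swine swabs, including strong positives. She might get sequence from only one in six or seven. The likely cause is poor fit to swine lineages, which neither abundant RNA nor a short product reliably overcomes. Another highly degenerate pair would still be a compromise, so each lineage should get its own.

1. Make separate alignments of recent regional avian-like H1, human-like H1, pandemic H1 and H3 sequences.
2. Design one pair for each, spanning about 180–230 bases across the cleavage site. Match the 3′ ends closely, allow few degenerate positions, and move any primer that fits poorly.
3. Pool the pairs in a one-step RT-PCR at 0.2 µM per primer.
4. Hold at 48°C for 30 minutes and 94°C for 2 minutes. Run 45 cycles of 94°C for 30 seconds, 55°C for 30 seconds and 68°C for 40 seconds. Finish at 68°C for 2 minutes, adapting enzyme-specific steps to the kit.
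5. Gel-purify, sequence and compare with lineage references.

Counting anything the first plate yields, she can budget on roughly nine in ten below Cq 30 and one in six above it. That gives 36 × 0.9 + 12 ÷ 6, or about 34 sequences. The evidence behind these rates is thin, so she should revise them after a pilot covering every lineage. If a strong sample fails HA but amplifies another segment, she should check primer fit before repeating it.

Should labels alone prove sufficient, lineage-specific multiplex RT-qPCR is the better first test, especially for weak or mixed samples. It can also miss mismatched variants, so she would sequence its dropouts, update the assay and confirm that both methods agree on a subset.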